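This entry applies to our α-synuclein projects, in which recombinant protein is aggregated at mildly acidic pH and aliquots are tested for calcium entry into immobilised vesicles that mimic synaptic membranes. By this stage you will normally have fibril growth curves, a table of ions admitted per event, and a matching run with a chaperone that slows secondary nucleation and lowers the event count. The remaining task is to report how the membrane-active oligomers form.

Do not assign origin from what the chaperone removes. It may neutralise a primary product completely while only partly reducing a secondary one. Suspect this whenever activity falls further than the fibril kinetics predict. Steps 3 to 5 decide the assignment.

1. Sample from early lag to plateau at several monomer concentrations. Compare inhibited reactions at their own half-times, because equal clock times represent different stages.

2. Separate the populations, since totals conceal different origins. Build normalised histograms A and B where each dominates, then fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are counts. Inspect the residuals. Confirm that the shapes persist when only 10–20% of vesicles respond, so that multiple hits are not mistaken for strong events.

3. Plot each count against fibril mass M, because secondary products need fibrils. Fit all concentrations together to dO/dt = k₁m^p + k₂m^q·M − k₃O, where O is oligomer abundance, m is free monomer, and p and q are reaction orders. Constrain m and M with the fibril curves. Look closely at early points, where a mostly secondary model underestimates a primary product.

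4. Add about 2% seeds and verify that the lag largely disappears. This bypasses primary nucleation, so secondary products should predominate.

5. Repeat with a chemically unrelated secondary-nucleation inhibitor. It is unlikely to share the chaperone's other effects and should spare primary products.

6. Add the chaperone to preformed aggregates containing both populations, and recount each. A loss here shows suppression after formation, without proving binding or disassembly.

7. Name a pathway only when the tests agree. Otherwise, report the activity change and call the origin unresolved.

Support for this procedure comes from recombinant Aβ42, so verify both inhibitors against α-synuclein fibril curves. State in your report that inactive oligomers go undetected and that minor routes remain possible.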